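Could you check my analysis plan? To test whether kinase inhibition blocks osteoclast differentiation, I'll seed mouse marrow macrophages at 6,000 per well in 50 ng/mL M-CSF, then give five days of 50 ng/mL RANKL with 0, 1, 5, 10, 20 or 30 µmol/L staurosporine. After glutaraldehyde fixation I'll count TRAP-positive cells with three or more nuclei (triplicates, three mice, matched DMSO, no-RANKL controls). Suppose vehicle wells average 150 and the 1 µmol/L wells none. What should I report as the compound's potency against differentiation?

Your lowest dose, 1 µmol/L staurosporine, is already a standard concentration for inducing apoptosis within hours. It inhibits many kinases at low nanomolar levels, and you are applying it for five days. Could the zero still mean blocked differentiation? Only if the precursors survived, which is very unlikely here, even with M-CSF. I would expect almost empty wells at every dose. Matched DMSO and no-RANKL controls won't separate death from blocked differentiation, because neither tests the drug's toxicity.

So I wouldn't report a potency against differentiation, even as an IC50 below 1 µmol/L. You can say that no osteoclasts were recovered at that dose, probably because the cells died. Look at the fixed wells with a nuclear stain to see whether any mononuclear cells remain.

Then repeat at roughly 0.1–100 nmol/L, with total nuclear counts and a parallel viability series in M-CSF alone. A differentiation IC50 is meaningful only if osteoclast numbers fall at doses that spare the precursors. If the curves overlap, report cytotoxicity and try a more selective inhibitor.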